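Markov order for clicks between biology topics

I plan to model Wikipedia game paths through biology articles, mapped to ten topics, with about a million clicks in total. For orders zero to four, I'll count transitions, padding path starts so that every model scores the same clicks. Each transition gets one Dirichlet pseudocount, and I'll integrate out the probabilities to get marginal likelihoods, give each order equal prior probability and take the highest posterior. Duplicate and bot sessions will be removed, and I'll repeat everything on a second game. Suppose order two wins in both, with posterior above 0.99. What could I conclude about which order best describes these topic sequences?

The equal prior over orders might appear to leave complexity unpunished, but integrating out the transition probabilities supplies the penalty. With ten topics, orders one to four have roughly 90, 900, 9,000 and 90,000 free parameters. Each larger model spreads its prior over many more possibilities and wins only if its improved fit repays that cost. As a rough estimate, moving from order one to two costs a few thousand log units here, so any ordinary change to the prior odds would be negligible.

The pseudocount does more than prevent zero probabilities, since it also pulls sparse contexts towards uniform transitions. A million clicks gives about 10,000 observations per context at order two, but only 100 at order four, unevenly distributed. Weak longer dependencies could therefore go unrewarded. This limits any claim that memory ends at exactly two steps, but leaves intact the comparison of the stated models on the available data.

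Padding makes the likelihoods comparable, and also lets higher orders recognise the start of a path. If opening clicks are distinctive, some of order two's advantage could reflect that. It would still be real structure in these sequences, so it bears on why the model wins. Attributing the whole gain to remembered topics would be a further claim, testable by scoring only later clicks.

The straightforward conclusion stands: among orders zero to four, with these priors and this much data, order two best describes the topic sequences, and the finding holds in a second game. The previous position in the path adds enough information beyond the current topic to justify the extra parameters, while longer histories do not. This is a statement about the ten-topic sequences, and does not establish the order of article-level navigation or how far back players themselves remember.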